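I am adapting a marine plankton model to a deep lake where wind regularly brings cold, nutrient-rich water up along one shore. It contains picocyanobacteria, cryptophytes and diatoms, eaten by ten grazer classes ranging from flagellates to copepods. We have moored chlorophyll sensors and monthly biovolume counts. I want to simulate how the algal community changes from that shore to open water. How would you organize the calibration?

Decide where each grazer stops feeding before fitting anything else. Giving flagellates and copepods an identical cutoff can favor picocyanobacteria over diatoms even in upwelled water, and your sensors could still agree with the model.

Calculate individual cutoffs as 0.012·V^0.27 mmol C/m³ from grazer volume V in µm³. Subtract each from that grazer's total preference-weighted prey, and drive ingestion with the remainder, floored at zero. Flagellates will then keep eating at concentrations where copepods stop.

This marine scaling is unconfirmed for lakes, so score it against your biovolumes alongside a uniform-cutoff run.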